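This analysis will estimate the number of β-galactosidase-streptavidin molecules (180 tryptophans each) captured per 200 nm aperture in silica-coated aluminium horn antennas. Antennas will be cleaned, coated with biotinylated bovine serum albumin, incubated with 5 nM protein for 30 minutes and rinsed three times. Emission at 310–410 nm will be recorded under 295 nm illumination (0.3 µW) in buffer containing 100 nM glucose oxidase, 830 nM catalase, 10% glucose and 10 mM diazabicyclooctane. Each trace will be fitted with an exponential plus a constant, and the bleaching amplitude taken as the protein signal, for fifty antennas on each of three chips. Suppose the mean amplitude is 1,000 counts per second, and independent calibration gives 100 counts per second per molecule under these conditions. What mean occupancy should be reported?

Dividing 1,000 by 100 gives ten molecules, provided the target is the only thing that bleaches. The buffer enzymes are unlikely to violate this. An aperture of roughly 3–10 attolitres contains only a few catalase molecules, and diffusion replaces them, so they mainly enter the fitted constant. Luminescence from a cleaned antenna should also be mostly steady at 0.3 µW.

The coating is more serious. Biotinylated albumin is a standard anchor for visible dyes because it is dark at their wavelengths. At 295 nm, its two tryptophans fluoresce and, being immobilized, bleach alongside the target. The aperture floor covers about 31,000 nm². At roughly 40 nm² per albumin, a monolayer holds 800 molecules, or 1,600 tryptophans, before counting the walls. Ten targets contain 1,800. Even allowing for partial coverage and different quantum yields, albumin could supply much or all of the amplitude, and a single exponential would not separate it.

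No occupancy should be reported from these data alone, since ten is only an upper bound and probably a substantial overestimate. The mean amplitude of identically treated albumin-only antennas must be subtracted before dividing by 100. Preferably, the measurement should be repeated with tryptophan-free silane-PEG-biotin and its own protein-free blank.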